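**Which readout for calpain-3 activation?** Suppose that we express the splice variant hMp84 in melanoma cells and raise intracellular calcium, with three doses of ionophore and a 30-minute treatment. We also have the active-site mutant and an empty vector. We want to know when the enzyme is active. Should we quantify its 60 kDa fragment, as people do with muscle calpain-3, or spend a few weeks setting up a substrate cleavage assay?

**Best answer:** The first option takes something done to an enzyme as evidence of something done by it. Those are interchangeable only where the enzyme is chiefly responsible for its own processing. A different splice form may cut itself at a different rate, and a different cell offers different proteases to do the job.

With hMp84, much of the 60 kDa band probably comes from other enzymes, although none has been identified. You would be scoring activation in samples that might have none, and any response to calcium could belong to another protease.

Set up the substrate assay. Mutating the active site abolishes only the protein's own cutting, and in melanoma cells the mutant still gives fragments like the wild type's, along with a similarly substantial 84 kDa band. Yet essentially only the wild type reduces cell numbers and causes detachment, so the band pattern is a poor guide to function. The evidence is qualitative, and the mutant's inactivity still needs direct confirmation.

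Run all three constructs at every dose, about 24 hours after transfection. Activity due to hMp84 should appear as substrate cleavage above both the mutant and the empty vector. Blot the same samples if you like, but call a fragment activity-dependent only to the extent that it falls in the mutant.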